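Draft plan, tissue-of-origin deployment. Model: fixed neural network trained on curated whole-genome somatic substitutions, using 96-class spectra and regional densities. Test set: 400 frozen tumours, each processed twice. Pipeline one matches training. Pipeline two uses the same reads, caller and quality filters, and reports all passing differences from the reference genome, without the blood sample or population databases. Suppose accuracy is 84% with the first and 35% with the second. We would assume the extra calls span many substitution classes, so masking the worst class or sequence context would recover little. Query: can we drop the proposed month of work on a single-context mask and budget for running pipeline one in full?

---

The first thing I want is the number of extra calls. A person differs from the reference at roughly three to four million single-base sites, whereas a typical tumour carries thousands to tens of thousands of somatic substitutions. With no blood sample or population filtering, inherited variants will outnumber somatic ones by hundreds to one in most cases. They are real variants with good read support, so quality filters will pass them.

Could they be concentrated enough for a mask to work? The best candidate is C to T at CpG, which is strongly enriched but still only around a sixth of inherited substitutions. Removing it leaves about three million. Even removing every transition would leave over a million transversions, roughly a hundred times the burden of a tumour with ten thousand mutations. The mask would also discard real somatic information and present the fixed network with empty channels it never saw in training.

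The regional densities offer no escape, since counts in each bin would mainly reflect inherited diversity. Normalising would correct the total while leaving the shape dominated by germline variation. Hypermutated tumours might retain some signal, but they cannot rescue the cohort.

I also considered a narrow technical artefact, which is where masking can pay off. These samples are frozen, so formalin deamination does not apply, and any oxidative damage is in the reads used by both pipelines. The shared caller and filters likewise leave missing germline subtraction as the evident cause. Finally, a gap of 49 percentage points across 400 paired tumours is far beyond sampling noise.

I am very confident that the assumption holds and that a single-context mask would recover little. Yes, drop the month of mask work and budget for pipeline one in full, including the matched blood sequencing.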